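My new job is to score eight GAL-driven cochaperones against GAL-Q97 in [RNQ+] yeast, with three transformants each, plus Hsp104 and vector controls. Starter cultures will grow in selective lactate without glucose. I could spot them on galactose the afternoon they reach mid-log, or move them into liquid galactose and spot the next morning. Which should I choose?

Lingering glucose repression would be the usual concern, but these starters contain no glucose. I should think instead about the fact that insult and remedy share a starting time. If the insult is quick and the remedy gradual, only a minority is saved at first, and an assay of that first encounter understates what the remedy can do.

My insult is Q97, which needs only about six hours to aggregate in nearly every expressing cell. My remedies will be starting from uninduced levels. With afternoon spotting, even Hsp104 may produce just a sprinkling of colonies, so I could write off working cochaperones.

Liquid galactose also induces both together, so I couldn't have deduced that it helps. But in this system it does: suppressors give uniform spots after a night in it, while inactive genes still fail. Probably protected cells multiply as Rnq1 seeds are lost.

Next morning it is. I'll use selective 2% galactose, match densities, and spot tenfold dilutions on galactose and glucose, scoring against vector treated identically. The glucose spots needn't match, because Q97 kills cells overnight. I'll also spot a portion kept in lactate and tally its isolated colonies against vector, since a reproducible excess is evidence for the candidate.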